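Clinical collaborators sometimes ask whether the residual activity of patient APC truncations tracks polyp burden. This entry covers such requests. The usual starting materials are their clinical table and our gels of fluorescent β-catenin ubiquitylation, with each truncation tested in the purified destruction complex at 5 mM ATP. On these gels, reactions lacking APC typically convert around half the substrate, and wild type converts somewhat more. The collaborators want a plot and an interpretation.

The natural first move is to plot the existing values against polyp counts. However, fully active AXIN1-bound kinases squeeze all variants into a narrow range, so noise could bury a real relationship. Remeasure first.

1. Partially inhibit GSK3, because this lowers ubiquitylation more without APC than with it. Around 5 µM CHIR-99021, added before ATP, with a 30-minute stop can make wild-type stimulation about sixfold.
2. Verify that setting across 0 to 20 µM with matched DMSO, since the optimum is not firmly established. Keep the largest wild-type to no-APC ratio that leaves a measurable baseline and unused substrate.
3. Use that one dose for every truncation and both references in three independent experiments, so that scores are comparable.
4. Calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], where f is the poly-ubiquitylated share of β-catenin signal. This isolates APC's contribution.
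5. Plot polyp burden by activity tier, because similar truncations may be inseparable. Tell the collaborators that defects requiring other cellular factors will be missed.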